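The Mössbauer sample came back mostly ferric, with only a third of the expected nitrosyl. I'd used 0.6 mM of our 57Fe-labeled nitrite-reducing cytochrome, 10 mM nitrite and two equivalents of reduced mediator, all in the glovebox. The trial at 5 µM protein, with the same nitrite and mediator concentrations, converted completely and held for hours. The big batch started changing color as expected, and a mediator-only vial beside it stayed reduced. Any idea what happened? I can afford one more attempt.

You most likely ran out of reductant. The same 1.2 mM mediator was 240 equivalents in the trial but only two in the big batch. Making ferrous nitrosyl from ferric heme and nitrite takes two electrons, leaving little or nothing spare. With 120 times more enzyme, even slow turnover could drain the mediator, after which any heme losing NO would end up ferric. Supplying free NO pushes that loss backward. Your control vial argues against box oxygen, but cannot reveal turnover.

I'd set up the last attempt this way:

1. Rehearse with a small volume of unlabeled protein at 0.6 mM, following it in a capped 0.1 mm cell. If the nitrosyl fades as the mediator oxidizes and returns with fresh mediator, that supports exhaustion. A stable but low yield suggests that other hemes or partly oxidized mediator stock are leaving you short of electrons.
2. Let your original mix react for about 30 minutes, then add DEA NONOate from anaerobic dilute NaOH and allow about an hour, capped. Dose and timing need checking for your protein. Start near 2 mM and increase only while the yield improves, since NO saturates water at about 2 mM.
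3. Use about 100 mM buffer at the trial pH, because turnover consumes protons. Deoxygenate the protein stock thoroughly, add nitrite after the mediator, and cap with little headspace.
4. Find when the nitrosyl peaks and how long it lasts, and check the yield by EPR before and after donor. Intensity should rise with little change in line shape.
5. Repeat with labeled protein, with the cup and liquid nitrogen ready, and freeze early in the plateau. Freeze an EPR aliquot alongside it to check before committing Mössbauer time.

If the rehearsal won't hold, try 10 mM reduced mediator, if soluble. Keep the same mediator, since excess dithionite could reduce the nitrosyl further. You can also keep the mediator reduced electrochemically, or omit nitrite and treat reduced protein with excess NONOate. Whenever you use donor, check that any other hemes stay free of NO.

Keep the failed sample, too. The ferric protein is probably intact, and if its spectrum and activity are normal after desalting, you may have an extra attempt.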